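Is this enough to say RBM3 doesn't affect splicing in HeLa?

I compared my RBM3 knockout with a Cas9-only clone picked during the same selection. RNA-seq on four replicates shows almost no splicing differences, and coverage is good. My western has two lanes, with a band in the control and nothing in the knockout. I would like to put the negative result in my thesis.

Best answer: Your western needs parental HeLa. Selected controls can show a band yet make far less protein than their parent, so you may have compared little RBM3 with none, which could miss all but the most sensitive targets. How often this happens is unknown. Blot several controls against a dilution series of parental lysate, with a loading marker, then compare splicing in the knockout, the parent and a control that matches it. Until then, write: "These clones showed little difference in splicing, but an effect at parental RBM3 levels has not been excluded."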